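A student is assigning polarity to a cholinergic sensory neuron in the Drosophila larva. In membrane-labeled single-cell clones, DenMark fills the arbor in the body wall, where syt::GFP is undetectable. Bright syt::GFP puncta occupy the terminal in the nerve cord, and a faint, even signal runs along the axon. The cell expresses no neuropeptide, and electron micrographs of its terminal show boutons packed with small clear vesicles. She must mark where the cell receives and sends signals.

The telling detail is that this neuron has no neuropeptide and fills its boutons with small clear vesicles.

**Question 1. What does that imply about the absence of syt::GFP from the peripheral arbor?**

The absence can be read in the ordinary way. A dark arbor becomes doubtful in peptidergic neurons, where syt::GFP may largely accompany dense-core vesicles and overlook a separate pool of clear ones. In such cells, bright puncta may show only that the reporter finds peptide stores. Here there are no such stores to follow, and the reporter lights up boutons known to hold clear vesicles. The terminal is therefore a valid positive control for the kind of output being sought.

**Question 2. How should she work through the images?**

She should first follow the membrane label to establish that arbor, axon and terminal belong to one cell. Her clones already remove confusion from labeled neighbors. Next she should outline each region and compare both markers with local background, using consistent imaging settings. A region with DenMark and no vesicle puncta is scored as receptive, and a region with distinct syt::GFP puncta is scored as presynaptic. Finally, she should leave the weak, continuous axonal signal out of the output map, since it probably represents protein in transit. Repeating this across her clones will show whether the pattern is consistent.

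**Question 3. What should she conclude, and does she need another experiment?**

She should mark the body wall arbor as the sensory input region and the central terminal as the output region. This agrees with the clear polarity usually seen in sensory neurons. A second vesicle reporter or new electron microscopy is unnecessary for this purpose, because no region is in dispute. Her legend should simply name the markers on which the assignment rests.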